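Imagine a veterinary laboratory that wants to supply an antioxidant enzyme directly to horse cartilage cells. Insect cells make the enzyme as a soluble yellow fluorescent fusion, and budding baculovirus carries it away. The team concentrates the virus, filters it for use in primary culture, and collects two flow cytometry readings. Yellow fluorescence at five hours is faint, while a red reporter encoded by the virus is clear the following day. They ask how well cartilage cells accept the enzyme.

These two readings come from different parts of the particle. Red reports the genome, packed in the nucleocapsid. Yellow reports protein lying free beneath the envelope. When concentrated virus is forced through a filter, the first can survive almost untouched while much of the second is lost. We suspect shearing of the envelope, but the mechanism is not settled.

So the tempting conclusion, that cartilage cells take up the enzyme poorly, is premature. They may have been offered very little of it inside virions.

What should the team do? They should start with fresh, clarified supernatant and give it its only filtration, through 0.45 µm PVDF, before concentrating it. From then on, cleanliness depends on aseptic work, backed by a contamination culture. They can then put a small portion through their old finishing step and compare it with the rest, using equal transducing units per cell below saturation. If yellow falls and red holds steady, the handling is responsible. Only the portion spared that step gives a fair test of the cells.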